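Can a preparation pass inspection and still have lost its function? Endosomes, a cell's uptake vesicles, can be spread into flat membranes for watching viruses fuse. After freezing, they can give membranes that bind particles normally but support no fusion, possibly because they assemble badly. A customary temperature step can spare one property while ruining another.

Consider this case.

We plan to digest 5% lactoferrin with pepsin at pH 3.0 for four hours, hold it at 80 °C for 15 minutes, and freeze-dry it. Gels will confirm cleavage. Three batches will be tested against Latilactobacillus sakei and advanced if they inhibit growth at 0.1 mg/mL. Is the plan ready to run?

Not yet, because the gel, like particle binding, can look right after a temperature step has removed the activity of interest. All three batches could agree and wrongly fail.

Heat-stopping pepsin can leave this digest about twentyfold weaker against L. sakei, although the evidence is narrow and the mechanism unknown. The heat tolerance of its best-known peptide, lactoferricin, is no assurance, since other fragments may do the work.

Here the hazard is heat, so the freeze-drying can stay. Replace the 80 °C step by gradually stirring in 1 M NaOH until the pH holds at 8.0, which inactivates pepsin. Test the whole digest beside undigested lactoferrin and a salt-matched enzyme blank.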